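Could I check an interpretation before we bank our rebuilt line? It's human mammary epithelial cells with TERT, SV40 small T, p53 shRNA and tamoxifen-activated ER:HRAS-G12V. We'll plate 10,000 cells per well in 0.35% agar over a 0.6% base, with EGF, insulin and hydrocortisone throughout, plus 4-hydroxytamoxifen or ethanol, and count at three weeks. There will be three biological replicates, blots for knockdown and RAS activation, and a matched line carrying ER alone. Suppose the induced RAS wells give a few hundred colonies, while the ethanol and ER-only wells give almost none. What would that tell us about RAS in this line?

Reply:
The first alternative to consider is that 4-hydroxytamoxifen produces colonies by itself. It acts on endogenous oestrogen receptors as well as your fusion, which deserves a thought in mammary cells. But the ER-only line receives the same drug and carries the same binding domain, so its nearly empty wells would argue strongly against either being responsible. The ethanol wells would likewise show that the solvent, the integration sites and any leak from the uninduced fusion are insufficient.

The supplements have wider effects too. EGF stimulates endogenous RAS, insulin feeds into PI3K, and hydrocortisone can support epithelial survival. They might have obscured a RAS effect by letting everything grow, but in your scenario the controls have all three and still fail. They may well cooperate with the oncogene, as small T and p53 knockdown are meant to, and that simply defines the setting in which the result holds.

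Strong RAS signalling can also drive arrest or senescence, which might make a few hundred colonies from 10,000 cells look suspiciously few. Yet an efficiency of a few percent is quite reasonable for engineered mammary cells in agar, and any arrest would reduce the count without creating the difference. Clumps at plating cannot readily explain it either, because the same suspension goes into the ethanol wells. Agreement across three biological replicates, with blots confirming knockdown and activation, would leave little room for a technical accident.

I would read the result as you probably do: activating HRAS-G12V is sufficient to confer anchorage-independent growth on a fraction of these TERT, small T, p53-depleted cells in this medium, and they rarely achieve it otherwise. Tumour formation is a separate claim that you don't need for banking. I'd be very comfortable with that interpretation, and on those results I would bank the line.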